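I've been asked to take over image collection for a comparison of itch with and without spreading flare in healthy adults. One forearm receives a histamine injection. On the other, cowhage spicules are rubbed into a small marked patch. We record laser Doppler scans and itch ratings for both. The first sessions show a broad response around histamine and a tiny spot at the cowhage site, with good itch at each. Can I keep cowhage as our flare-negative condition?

The cowhage here is delivered on spicules, and that settles it. It produces a large flare when injected as an extract, probably by reaching deeper mechano-insensitive C-fibres, but our only injection is histamine, which is meant to flare. Spicules normally give itch with about a square centimetre of vasodilation, so the tiny spot is what I should expect. I have no reason to change agents. I'll keep cowhage as the flare-negative condition and carry on, with the routine check of each trial for spreading flare or absent itch.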